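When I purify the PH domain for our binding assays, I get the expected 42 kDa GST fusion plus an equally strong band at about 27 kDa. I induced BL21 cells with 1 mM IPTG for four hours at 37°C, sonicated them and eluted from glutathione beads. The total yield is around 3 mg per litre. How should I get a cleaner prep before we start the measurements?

The 27 kDa band is almost certainly free GST, from proteolysis near the linker or incomplete translation. I'd express colder and add a size-exclusion step, since extra washing won't remove it.

1. Grow to an OD600 of about 0.6, cool to 18°C and induce overnight with 0.1 to 0.2 mM IPTG.
2. Lyse on ice in 50 mM Tris pH 7.5, 300 mM NaCl, 1 mM DTT, 1 mM EDTA and protease inhibitors. Sonicate in short bursts and purify the same day.
3. Boil some cells directly in sample buffer and compare them with the eluate on an anti-GST blot. If the band appears only after lysis, improve your handling. If it is already there, try Rosetta cells for rare codons or shorten the linker.
4. Run the eluate over Superdex 200 and check individual fractions. GST dimerises, so mixed dimers of fusion and free GST will overlap with your peak. Pool the early side, avoiding the void.

If your construct has a protease site and the assay doesn't need GST, cleave on the beads instead. Both GST species stay behind, and you can polish the roughly 15 kDa domain on Superdex 75. This is better for affinity measurements because GST dimers inflate apparent membrane binding, and your yield should allow it.

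If you need the tag and the band persists, add a C-terminal His tag and follow glutathione with nickel, omitting EDTA.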